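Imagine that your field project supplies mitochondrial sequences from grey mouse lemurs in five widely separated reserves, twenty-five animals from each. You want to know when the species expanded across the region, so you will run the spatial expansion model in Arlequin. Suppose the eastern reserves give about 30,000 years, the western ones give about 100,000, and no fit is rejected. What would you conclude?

Most of us would trust the fits and announce an eastward colonization, but a fit can pass while ignoring a whole peak. In strongly structured populations of these lemurs with two nonzero mismatch peaks, the model reproduces one, and τ follows whichever dominates locally. So put observed and fitted curves on the same axes, reserve by reserve and pooled. Does the pooled fit miss a peak that recurs within reserves? Then report both, and simulate successive expansions before interpreting τ. A match only makes that history plausible. Show which peak each reserve's τ follows, and keep the colonization arrow off your map.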